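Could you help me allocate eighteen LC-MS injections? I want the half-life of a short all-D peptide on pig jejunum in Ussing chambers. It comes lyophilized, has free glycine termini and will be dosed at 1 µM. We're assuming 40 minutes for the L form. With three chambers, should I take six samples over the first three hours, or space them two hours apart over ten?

The longer schedule presumes that a protective change has brought a reaction almost to a standstill. Supposedly halted processes often carry on at a useful pace, as when Salmonella biofilms stay metabolically active in preservative levels of azide.

Your D-residues may similarly leave digestion running, because glycine is achiral and mucosal peptidases can still clip it from the ends. Widely spaced samples would then miss most of the decline.

Choose the early series. The half-life may merely double, to about 80 minutes, so sample at 0, 20, 40, 80, 120 and 180 minutes. Results conflict across labs, so treat this run as your check on that estimate. Track loss of either glycine and of both in the same injections, because the L form's chief fragment may be a minor one here.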